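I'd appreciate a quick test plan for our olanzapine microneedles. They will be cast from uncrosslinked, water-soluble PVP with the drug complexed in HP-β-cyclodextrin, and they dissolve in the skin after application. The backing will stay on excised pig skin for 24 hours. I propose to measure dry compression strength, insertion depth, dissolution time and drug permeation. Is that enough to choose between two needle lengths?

Yes. Cyclodextrin-rich olanzapine tablets cause tip loss from crosslinked Gantrez/PEG/carbonate needles, which are supposed to come out of the skin whole after a day. Yours are designed to dissolve there, so an intact-removal test has no purpose.

Compress both lengths under the same load, measure insertion at the same application force, and follow dissolution at several time points. Then compare 24-hour permeation on matched skin, with replicate arrays. Take forward the length that inserts reliably and delivers your dose most consistently.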